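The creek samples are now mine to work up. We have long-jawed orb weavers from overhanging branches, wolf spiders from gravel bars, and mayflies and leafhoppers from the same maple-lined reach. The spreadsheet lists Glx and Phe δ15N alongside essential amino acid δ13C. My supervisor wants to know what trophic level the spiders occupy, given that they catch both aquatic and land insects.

Most people would reach for TP = 1 + (Δ − β)/7.64, where Δ is Glx minus Phe. That will do for my insects, but it would put a spider living on strict herbivores at 2.25 when it belongs at 3. Its own step seems to be worth only about 1.9‰. I can't simply swap the divisor, either, because the steps beneath it are still worth about 7.6‰.

So I'll give the spiders their own term: TP = 2 + (Δ − β − 1.89)/7.64.

For each individual, I'll get the algal protein share, f, from the carbon values and set β = 3.4f − 8.4(1 − f). Any litter-derived protein in the mayflies goes on the terrestrial side.

How far do I trust 1.89? Support is slim, particularly for orb weavers, so I'll include its 1.39‰ standard deviation with my other errors. I'll also see whether spider Δ exceeds that of the lowest prey in the same channel by much less than 7.6‰. Revising the constant would move all my spiders together and preserve their differences.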